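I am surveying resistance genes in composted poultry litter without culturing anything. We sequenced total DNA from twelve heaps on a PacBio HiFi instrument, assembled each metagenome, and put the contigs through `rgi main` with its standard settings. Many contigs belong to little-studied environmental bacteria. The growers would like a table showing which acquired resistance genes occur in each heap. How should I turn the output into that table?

A gene on a metagenomic contig can be full length and about 99% identical to a CARD reference yet miss its bitscore cutoff. RGI then classes it as Loose and omits it by default. Accurate reads cannot prevent this, because the substitutions are real, so your table could contain false blanks.

1. Rerun all twelve assemblies with `--include_loose`. Do not rely on `--include_nudge`, which ignores length.
2. Across all categories, keep protein homolog hits with at least 80% identity and 80–120% of reference length, and confirm that each alignment spans most of the reference.
3. These thresholds are unvalidated, so sort by identity and look for a gap above the weak background. Inspect intermediate hits and those just below `Pass_Bitscore`.
4. Run ResFinder on every assembly, retaining imperfect matches. Accept intact genes found by both tools, and settle disagreements by direct alignment.

How often genes are hidden is unknown, so compare your old and new tables. Mark empty cells "not detected", with versions and thresholds, and remember that rare genes may never assemble.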